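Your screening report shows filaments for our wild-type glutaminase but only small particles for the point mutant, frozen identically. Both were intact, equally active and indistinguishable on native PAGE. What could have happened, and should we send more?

My best bet is that the mutation weakens filament assembly, and the small particles are intact dimers or tetramers. Your checks wouldn't necessarily catch this, because oligomer bands on native PAGE don't establish that long filaments form, and activity is usually assayed at far lower concentrations than we freeze. Please hold off on sending more until we know what to change.

The next possibility is a difference between the samples. Mammalian glutaminase assembly depends on phosphate and protein concentration, so compare the final buffers, ligands and measured concentrations. Less likely, the mutant forms fragile filaments that break during blotting or at the air-water interface.

The quickest test is to compare both proteins by dynamic light scattering in the exact freezing buffer, at the grid concentration and a few dilutions, with and without phosphate or your usual activator. Negative stain will show whether any large species are filaments, although dilution can dissociate weak ones. Also map the residue onto a filament structure if one exists, since a position in or supporting the contact would point to an assembly defect. A lower melting temperature than wild type would add to that suspicion, though it can also just mean a less stable fold.

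If only the wild type assembles in solution, you probably have a real result, worth confirming with an independent prep. A short collection on the existing mutant grid, followed by blob picking and 2D classification, should show whether the particles are normal tetramers. I'd also compare activity across a phosphate titration, because saturating conditions can hide altered activation.

If the mutant assembles at higher concentration or in corrected buffer, then do send more, ideally about 30 µL at two to three times the previous concentration, with matched wild type and some buffer. If it already assembles under the original conditions, we should try gentler blotting or a thin carbon support, with mild crosslinking as the fallback.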